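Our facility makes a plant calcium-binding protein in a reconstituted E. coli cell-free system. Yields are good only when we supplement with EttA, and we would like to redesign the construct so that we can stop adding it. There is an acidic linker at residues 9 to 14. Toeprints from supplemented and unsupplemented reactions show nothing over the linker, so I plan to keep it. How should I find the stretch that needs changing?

Keep the linker under suspicion, because ribosomes may be detaching there without leaving a toeprint. Try catching them with EttA-EQ2, which stays bound because it cannot hydrolyse ATP.

Prepare a neutral linker using asparagine and glutamine, then toeprint both constructs with buffer, active EttA and EttA-EQ2, starting at 5 µM protein. Look beyond the mutant's expected initiation band, reducing its concentration if that is the only signal. A linker band trapped solely on the acidic construct identifies your redesign candidate. Confirm it by measuring the neutral construct's yield without EttA.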